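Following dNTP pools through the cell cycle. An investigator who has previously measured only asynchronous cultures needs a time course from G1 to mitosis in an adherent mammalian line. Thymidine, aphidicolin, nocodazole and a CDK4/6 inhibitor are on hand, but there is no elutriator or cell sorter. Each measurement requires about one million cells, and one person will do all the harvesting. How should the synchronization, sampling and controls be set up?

Use CDK4/6 inhibition and release, provided the line is Rb-positive, because it avoids directly disrupting nucleotide metabolism. For palbociclib, try 100 to 200 nM for 20 to 24 hours, then wash three times with warm medium.

- Pilot the timing with EdU and phospho-histone H3 staining, then sample every two hours for roughly 16 to 20 hours.
- Stagger releases to keep harvests manageable, and run three independent experiments.
- Extract one subconfluent 10 cm dish per point immediately in cold 60% methanol, with a sister dish for counts and staging.
- Include asynchronous and unreleased controls.

For mitosis, add nocodazole (50 to 100 ng/mL) in G2 and shake off after three to four hours. Rb-negative lines can be released from nocodazole shake-off instead. Avoid thymidine and aphidicolin, which both distort dNTP pools.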